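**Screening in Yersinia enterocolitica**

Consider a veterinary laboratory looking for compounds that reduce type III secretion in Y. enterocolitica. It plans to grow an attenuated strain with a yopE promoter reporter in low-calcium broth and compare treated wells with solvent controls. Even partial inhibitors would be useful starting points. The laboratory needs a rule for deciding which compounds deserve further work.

The customary rule is to measure secretion only where the reporter falls, but this leaves any missed inhibitors unexamined. In Y. pseudotuberculosis, a yopH reporter misses compound 3 (C3, CAS 443329-02-0) even though secretion drops by 30–50%. Whether yopE in Y. enterocolitica shares this weakness is an open question, so test it before screening.

Prepare low-calcium cultures with DMSO, with C3, and with 50 µM compound 4 (CAS 138323-28-1), a strong inhibitor. Start C3 at 50 µM and adjust it until secretion falls by 30–50%. This dose matters most, because the reporter cannot pass without facing a modest block. Measure reporter signal and secreted effector from the same cultures, in three biological replicates, and correct both for density. The comparison can expose a blind spot, although it cannot explain one.

If both compounds clearly reduce both measurements, retain the reporter and spot-check secretion among non-hits. If either reduces secretion alone, screen the whole collection by measuring effector in the supernatant.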